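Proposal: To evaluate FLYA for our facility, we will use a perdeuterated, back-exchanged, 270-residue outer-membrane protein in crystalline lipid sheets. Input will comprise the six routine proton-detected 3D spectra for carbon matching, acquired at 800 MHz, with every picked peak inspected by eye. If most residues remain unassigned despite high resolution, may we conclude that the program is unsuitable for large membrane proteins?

Review: Careless automatic peak picking is the obvious suspect, but your inspection removes it. However, you are judging a solver on clues that may admit several solutions. When the input fits many answers equally well, even a flawless solver cannot choose. Here the clues are carbon shifts tied together only by amide positions, and overlap in both probably leaves many chain orders open. Coverage near a quarter would be unsurprising, and you would blame the software for a limit of the data.

A fair test at this size needs eight spectra from the outset. Add both 4D CO/CA experiments if trial acquisitions show sufficient signal, or else both nitrogen-linking 3Ds, and define them in the FLYA library. Use tolerances of 0.07 ppm for protons and 0.4 ppm for heteronuclei, requiring 80% agreement over ten runs. Take about half the sequence as a provisional benchmark, expecting little more from further spectra, and verify the stretches before scoring the program.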